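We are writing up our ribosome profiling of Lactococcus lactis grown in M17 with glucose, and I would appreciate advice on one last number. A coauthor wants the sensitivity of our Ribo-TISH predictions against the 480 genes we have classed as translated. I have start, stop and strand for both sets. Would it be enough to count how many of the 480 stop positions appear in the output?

No, because Ribo-TISH often predicts only a short internal part of a bacterial gene. A call covering just the last tenth has the same stop as the complete gene.

Require 70% reciprocal overlap, so that gene and call each cover that much of the other:

`bedtools intersect -u -s -f 0.7 -r -a translated_cds.bed -b ribotish.bed | wc -l`

Report that count over 480. Give the values at `-f 0.01` and `-f 0.9` beside it, since the cutoff is conventional. If only the loose value is high, suspect truncation and look at those loci before claiming recovery.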